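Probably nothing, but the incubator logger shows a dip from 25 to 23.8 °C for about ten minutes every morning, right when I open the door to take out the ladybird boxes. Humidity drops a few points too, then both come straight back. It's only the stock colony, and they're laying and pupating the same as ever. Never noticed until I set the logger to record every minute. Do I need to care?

No, you don't need to care. A dip of 1.2 °C for ten minutes is what you'd expect from opening the door, and it shifts the daily mean by less than 0.01 °C. The inside of the boxes will change even less than the air around the logger, and the same goes for humidity.

It has almost certainly been happening all along, and logging every minute has just made it visible. The quick recovery shows that the incubator is working properly, and the normal laying and pupation agree, so carry on as you are. If the logger has an alarm, a delay of 20 to 30 minutes will stop routine door openings from setting it off.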